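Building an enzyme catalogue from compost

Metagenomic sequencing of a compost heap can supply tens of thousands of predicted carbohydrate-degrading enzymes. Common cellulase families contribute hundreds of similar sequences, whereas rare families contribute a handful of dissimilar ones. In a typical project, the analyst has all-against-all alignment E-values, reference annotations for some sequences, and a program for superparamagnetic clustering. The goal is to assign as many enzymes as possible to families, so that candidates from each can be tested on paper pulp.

The most consequential choice is how to handle K, the neighbour limit in the mutual nearest-neighbour graph. A low value misses sparse families. A high value reaches them but also adds links around well-resolved families, probably blurring their borders. Most errors introduced by a complete rerun can thus fall on previously clustered enzymes, while the new arrivals are mostly sound. The following procedure protects early assignments before widening the search.

1. Remove pairs with E above 0.1, and convert the rest to distances, d = −1/log10(E).
2. Begin at K=2 with 20 spin states. Heat from near zero in steps of 0.01 until every cluster melts, running 200 iterations per step from the preceding configuration. Join neighbours whose spin correlation exceeds 0.5. Verify that smaller steps make little difference.
3. Collect leaf clusters from any temperature. These melt without yielding two or more subclusters of at least three members.
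4. Freeze each leaf's assignments, and replace it with the member whose summed distance to the others is smallest.
5. Repeat with the representatives and all unassigned enzymes at K=6, 20, 64 and finally all neighbours. Score representatives where they were first assigned.

For validation, use clusters with at least four annotated members, giving each the annotation held by at least half of those members. Count true positive, false positive and false negative labels, and calculate error as (FP+FN)/(TP+FN). Compare error and coverage with fixed-K runs at every stage. Report sensitivity with and without unclustered enzymes as misses, and stop once additions are too inaccurate to guide testing.

The dominance of errors among earlier members rests on limited evidence. Check it by dividing the change in error count between fixed-K runs into the change among shared enzymes, plus errors among gained enzymes, minus former errors among lost ones. Staging may improve coverage without improving accuracy, and it cannot undo an early mistake.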